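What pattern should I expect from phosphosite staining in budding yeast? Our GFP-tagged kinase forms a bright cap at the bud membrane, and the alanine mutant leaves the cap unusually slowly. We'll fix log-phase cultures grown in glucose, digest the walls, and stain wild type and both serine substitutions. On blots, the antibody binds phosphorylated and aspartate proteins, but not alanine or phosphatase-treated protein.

Don't predict a modified fraction's position from the total. If molecules are marked as they depart and soon unmarked, their main residence will contain few marked ones.

Your alanine result hints at this, so the wild-type cap may be dark and the aspartate cap bright, tempting you to call the staining nonspecific. For yeast, that is only a suspicion drawn from a plant kinase.

Wild type can escape staining where it is most concentrated, probably because its phosphorylated form is a brief pool elsewhere. The mimic can stain there because phosphatases cannot remove its epitope. Use mimic caps to demonstrate detection. Then compare wild type and alanine with and without a trafficking block that visibly holds GFP inside, scoring cap and interior separately. If the pool exists, trapped wild type should gain staining and trapped alanine should not.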